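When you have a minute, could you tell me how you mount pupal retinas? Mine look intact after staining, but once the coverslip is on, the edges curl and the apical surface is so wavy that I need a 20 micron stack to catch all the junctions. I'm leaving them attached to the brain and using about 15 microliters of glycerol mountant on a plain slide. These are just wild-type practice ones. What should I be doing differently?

The attached brain is the likeliest problem, because it props up the retina and the coverslip then bends the tissue over it. Keep it as a handle through staining and washes, then cut each retina free of the optic lobe with a tungsten needle or fine scissors in a drop of mountant on the slide.

Add spacers too, since an unsupported coverslip squashes the tissue unevenly. Two strips of single-layer tape, roughly 50 to 100 microns thick, are a good start. Arrange the retinas apical side up, draw off excess liquid so they settle, and slowly lower a No. 1.5 coverslip. Use just enough mountant to fill the gap, around 10 to 20 microliters with the strips a centimeter apart, and seal with nail polish. If they drift or stay domed, use a thinner spacer, or dabs of vacuum grease that let you press down gradually.

If they curl before the coverslip touches, suspect osmotic shock and step through 30%, 50% and 80% glycerol for ten minutes each. If they are floppy, try fixing for 30 minutes in fresh 4% formaldehyde.

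Practice at about 40 hours after puparium formation at 25 degrees, when retinas are easier to handle. Some edge curvature is normal, but a central field should fit within roughly 5 microns.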